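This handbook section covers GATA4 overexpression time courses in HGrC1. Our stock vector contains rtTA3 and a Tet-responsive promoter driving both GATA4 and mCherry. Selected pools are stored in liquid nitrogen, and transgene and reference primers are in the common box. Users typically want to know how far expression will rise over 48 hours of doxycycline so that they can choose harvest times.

1. Expect high starting expression and probably little rise. HGrC1 retains tTA from its immortalization, and tTA drives this promoter without doxycycline.

2. Test parental cells with a Tet-responsive reporter lacking rtTA, because strong, doxycycline-suppressed signal reveals resident tTA.

3. Compare treated and untreated pools at 0, 24 and 48 hours, since the flat response is inferred. Inspect mCherry and ΔCt (transgene minus reference) directly, as normalizing conceals the baseline.

4. Use a cumate switch for timed onset, because tTA does not control it.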